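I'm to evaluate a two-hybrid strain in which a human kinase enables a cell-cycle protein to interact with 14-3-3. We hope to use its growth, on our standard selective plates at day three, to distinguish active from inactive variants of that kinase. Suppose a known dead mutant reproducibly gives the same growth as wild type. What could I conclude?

An output that survives the loss of one function may be running on another, so I hesitate to call the lost function unimportant. This prey binds many kinases, and the dead mutant would probably be bridging the partners. If I were hunting for kinases that phosphorylate the bait, I'd have to leave this one undetermined until active and dead forms had been compared in mammalian cells.

But I only need to know whether these plates distinguish active from inactive variants. Bridging might explain why they fail, without making them any more useful. I could take the result at face value, with no further assays: growth under these conditions doesn't require catalysis, so it can't sort our variants.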